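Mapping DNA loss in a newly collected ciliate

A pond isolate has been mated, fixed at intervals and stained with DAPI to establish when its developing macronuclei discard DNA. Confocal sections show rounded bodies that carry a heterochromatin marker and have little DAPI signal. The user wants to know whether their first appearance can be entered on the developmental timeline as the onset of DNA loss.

**Possible cause:** The DNA may still be there. In Tetrahymena, Pdd1p heterochromatin bodies are DAPI-dim but react intensely with anti-DNA antibody, and probably concentrate DNA. That evidence is qualitative and may not extend to your species, so test it directly.

**Action:** Co-stain with a sequence-independent antibody against double-stranded DNA and a marker antibody from another host, retaining DAPI. Changing dyes is insufficient, because the unexplained bias could affect them too. Titrate antibody and permeabilization until contrast is steady. Define bodies by the marker in single sections, then calculate (body mean − background) / (nucleoplasm mean − background) for both DNA labels.

**Checks:** The antibody signal should be DNase-sensitive, RNase-resistant and absent without the anti-DNA primary. If an eliminated repeat is known, locate it by FISH.

**Interpretation:** An antibody ratio above 1 with a DAPI ratio below 1 suggests concentrated DNA, so do not score those bodies as loss. Two low ratios support depletion, provided the antibody penetrated. Neither outcome gives absolute concentration or dates excision.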